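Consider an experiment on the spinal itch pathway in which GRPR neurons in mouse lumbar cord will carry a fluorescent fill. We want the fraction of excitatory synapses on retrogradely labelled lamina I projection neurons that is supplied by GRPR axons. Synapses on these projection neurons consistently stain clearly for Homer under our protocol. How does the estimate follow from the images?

Each image of a synapse combines a bouton from the sending cell with a Homer punctum in the receiving cell. Detection of the punctum therefore depends on the recipient. When that is a dorsal horn GRPR neuron, many puncta are very faint and undercounting is likely. Here GRPR cells supply only the boutons, and the recipients stain well, so ordinary Homer counting applies.

Let N be the number of Homer puncta selected on projection neurons with the axon channel hidden. Reveal that channel, and let G be the number facing GRPR boutons. Report G/N for each cell.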